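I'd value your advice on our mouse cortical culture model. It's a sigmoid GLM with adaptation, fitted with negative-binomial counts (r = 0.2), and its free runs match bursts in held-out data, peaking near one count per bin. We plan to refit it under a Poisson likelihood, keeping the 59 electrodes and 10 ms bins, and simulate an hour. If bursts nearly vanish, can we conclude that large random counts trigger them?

Most readers would ask about overfitting, but your free runs already match data that the fit never saw.

My concern is that you change a feedback system's noise and re-estimate its feedback together. Parameters shift to accommodate the new assumptions, so any lost behaviour may belong to them. Here the new couplings would probably fail to sustain a high-activity state, and you would blame missing triggers. Yet at a quiet mean of 0.04, your variance is only 1.2 times Poisson's. It reaches sixfold inside bursts, where saturation blunts large counts and stretches of zeros can cause collapse.

So that conclusion wouldn't follow. On the limited evidence available, overdispersion seems mainly to shut bursts down. Sparse bursting is what a Poisson refit gives, while changing only the sampler leaves bursts frequent and prolongs them. Add that third condition, with every negative-binomial parameter frozen and counts drawn from Poisson, and compare durations and intervals across all three. If bursts persist there, the extra large counts aren't needed to trigger them.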